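Anyone growing neurons on stripes of a guidance protein would assume that, if one population avoids the stripes, there's enough protein for all. I've been reading that a second population can lie evenly across those stripes, yet gather on ones coated five times as heavily. The usual dose probably signals too weakly to stop them.

Mycobacterial screens have a similar blind spot. An inducer lifts repression enough to expose some growth-inhibiting genes, while another shows its effect only with the repressor gone. In both, success with one responder says little about what the next requires.

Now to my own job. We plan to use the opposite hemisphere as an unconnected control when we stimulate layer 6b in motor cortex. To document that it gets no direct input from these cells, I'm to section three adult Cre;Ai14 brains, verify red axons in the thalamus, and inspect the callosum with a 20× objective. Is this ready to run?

I notice that my evidence of adequate sensitivity would come from the most prominent responder. Anything with a higher detection requirement could sit at background and be scored as zero. Ai14 is my standard coating, or my partial induction. The thalamic bundle is the population that responds readily, and crossing fibers are the one that needs more. Those examples concern biological thresholds and mine concerns visibility, but the error runs the same way: I'd certify a control hemisphere that actually receives axons.

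So it isn't ready. In layer 6b this reporter can light up the thalamic route and leave a real callosal route dark, probably because sparse axons are underlabeled. Looking in the cortex won't rescue it, since both sides are red. I'll inject AAV2-CAG-Flex-ArchT-GFP into one motor cortex, starting at 200 nL and including large injections, and wait three to four weeks. Once I've confirmed that green somata are red too, and confined to that side's layer 6b, I'll search serial sections through the callosum and our intended control site.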